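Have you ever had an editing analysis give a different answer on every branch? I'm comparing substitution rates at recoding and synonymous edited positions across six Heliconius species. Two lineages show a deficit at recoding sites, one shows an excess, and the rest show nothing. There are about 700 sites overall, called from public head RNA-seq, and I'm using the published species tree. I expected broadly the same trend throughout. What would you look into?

I'd suspect sampling noise first. With 700 sites split between two classes and several short branches, each estimate may rest on a handful of substitutions. Tabulate those counts, then compare a model with one shared recoding effect against branch-specific effects, using a parametric bootstrap. If the fit doesn't improve, report the pooled estimate and interval.

Next comes the tree. Introgression and incomplete lineage sorting are common in Heliconius, and forcing discordant loci onto the species tree creates spurious substitutions. Rerun with local gene trees or only concordant loci.

Infer ancestral editing without the tested lineage, since substitution erases evidence of editing. Whether to expect a deficit or an excess is unsettled, so vary the species included and the rule for calling ancestral editing, one at a time.

Then check the calls, because heterozygous SNPs can masquerade as editing and public datasets vary in depth. Mask known polymorphisms and equalise coverage. I'd believe a lineage difference that survives all this and dropping its most influential gene.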